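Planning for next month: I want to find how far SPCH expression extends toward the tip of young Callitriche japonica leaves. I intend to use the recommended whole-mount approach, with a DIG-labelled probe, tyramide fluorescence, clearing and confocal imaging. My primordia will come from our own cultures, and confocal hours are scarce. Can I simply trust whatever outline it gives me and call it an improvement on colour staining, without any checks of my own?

Most people would run fluorescence alone and outline whatever glows. The choice of detection is sensible, since in these primordia it shows apical SPCH cells, overlapping MUTE, where colour staining shows only the base. But I couldn't tell signal from background, or claim an improvement. Sensitivity is only one possible reason for that difference, and SPCH also changes as primordia grow.

So I need one size-matched batch, prepared by the fluorescence protocol and hybridized with one DIG probe. At detection I'll divide it into usual colour development, longer development and fluorescence, each with a sense control. I'll copy the fluorescence package whole: mouse anti-DIG, goat anti-mouse, Alexa Fluor 488 tyramide, two days in 1% Calcofluor White in ClearSee, then confocal imaging. Only clustered granular dots missing from the sense control will count, and I'll describe dark regions as having no detected signal.

If the edges all agree, ordinary staining will do. If longer development recovers the same extra cells with a blank control, I'll take that cheaper route. If only fluorescence finds them, I'll map with fluorescence.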